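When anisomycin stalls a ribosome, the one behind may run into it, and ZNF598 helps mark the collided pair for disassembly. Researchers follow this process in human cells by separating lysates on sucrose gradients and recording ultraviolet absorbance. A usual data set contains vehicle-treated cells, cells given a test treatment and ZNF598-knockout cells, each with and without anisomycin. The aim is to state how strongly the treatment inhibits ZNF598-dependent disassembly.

A useful readout must change when the protein is removed. Halfmers, the shoulders formed by mRNAs with an extra 40S subunit, look like natural evidence of splitting, yet anisomycin still induces them without ZNF598. If unchanged halfmers supplied half of a score, complete inhibition would read as only 50%. Scaling them to the knockout does not help, because dividing by a near-zero difference magnifies noise.

Instead, measure the movement of material out of polysomes and into both 60S and 80S. Under anisomycin, inhibited cells should retain more polysomes and show smaller 60S and 80S peaks than vehicle-treated cells.

Divide each of these three areas, excluding halfmers, by total ribosomal absorbance. Let Δ be the fraction with anisomycin minus that without. Percentage inhibition equals 100 × (Δvehicle − Δtest)/(Δvehicle − Δknockout). Average the measurements whose controls are clearly distinguishable above noise, and estimate uncertainty from biological replicates.

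This composite is a proposal based on one neuroblastoma line. Check that its components agree and that the treatment leaves unstressed profiles unchanged.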